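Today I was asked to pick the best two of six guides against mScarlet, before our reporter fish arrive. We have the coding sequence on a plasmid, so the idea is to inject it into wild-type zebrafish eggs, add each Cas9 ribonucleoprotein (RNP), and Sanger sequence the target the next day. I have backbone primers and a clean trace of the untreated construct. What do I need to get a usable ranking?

The target is on an injected plasmid, so many copies will sit in the cytoplasm, apparently unedited. Whole-embryo PCR would amplify those too and could bury a good guide's indels. I need nuclei.

I'll put 10 pg of plasmid into the one-cell cytoplasm, then separately inject the yolk with 3 fmol of RNP, double the genomic dose. At 24 hours, I'll dechorionate 20 embryos and wash them in ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). Staying cold, I'll homogenize in 20 µL and spin at 10,000 × g for 8 minutes.

Then comes the essential cleanup. I'll resuspend the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, spin at 5,000 × g for 8 minutes, and repeat. Only that pellet goes on to proteinase K digestion, heat inactivation, PCR and TIDE analysis.

The evidence for this is limited, so I'll also sequence the first supernatant to see whether the nuclei really are richer in indels.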